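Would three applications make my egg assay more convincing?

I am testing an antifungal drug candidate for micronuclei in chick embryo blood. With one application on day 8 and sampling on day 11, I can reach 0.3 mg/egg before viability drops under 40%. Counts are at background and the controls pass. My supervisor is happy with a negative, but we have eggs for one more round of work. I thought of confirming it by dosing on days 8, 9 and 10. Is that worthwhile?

Spend those eggs on a single day-9 dose instead. Three applications can get more compound into the egg overall, but they offer no established gain in detection and can still miss a genotoxin.

You do need a follow-up, though. A survival limit of 0.3 mg/egg falls in the zone, below 1 mg/egg, where day-8 lethality can conceal genotoxicity. By day 9, the usable dose may be anywhere from about twice to ten times higher, enough to bring a hidden response into view.

Begin by finding that new limit. For your candidate, the pilot should go above 3 mg/egg if it dissolves. Do not stop at 0.3 out of habit. Build the main experiment from a minimum of three doses reaching the new limit, with solvent and positive controls and as many as 18 eggs in toxic groups. Harvest on day 11 and count 1,000 erythrocytes per egg in six viable eggs per group.

This approach has not been widely validated, so use the pilot to see whether your compound really is better tolerated.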